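Picture two bottles of methane-making microbes, one fed ordinary hexadecane and the other hexadecane built from carbon-13. The labelled bottle can get going many weeks later, and nobody knows why. Harvest both on the customary date, and you may recover too little labelled DNA to identify organisms that were perfectly able to eat it.

Now picture red blood cells beside a ceramic bone scaffold. After the standard hour, they look fine. After a day, many may have burst, possibly because the ceramic keeps releasing ions and shifting the pH. These cases have no chemistry in common, but in each, a conventional stopping time hides something that is still on its way.

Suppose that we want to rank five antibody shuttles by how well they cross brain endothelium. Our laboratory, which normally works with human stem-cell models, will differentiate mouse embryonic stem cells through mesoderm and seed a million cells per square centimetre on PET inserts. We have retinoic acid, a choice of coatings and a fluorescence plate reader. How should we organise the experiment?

Notice that we are changing the material while bringing along our habits. If the new material is slower, the old stopping time will make it look incompetent. Our human cultures, often ready in two days, are the ordinary bottle, and the mouse cells are the labelled one. Test them that early and all five shuttles may slip between the cells, leaving us with no ranking and an apparently useless model.

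How long to wait is something you have to know about these particular cells. They manage about 140 Ω·cm² on day 3, and 350–400 by day 7. So coat with collagen IV and fibronectin, at 80 and 20 µg/mL, because laminin-511 yields less than half that pairing's resistance. Feed every day with 10 µM retinoic acid. Then test the shuttles where your resistance curve flattens, between days 5 and 10, on inserts reaching at least 300 Ω·cm².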